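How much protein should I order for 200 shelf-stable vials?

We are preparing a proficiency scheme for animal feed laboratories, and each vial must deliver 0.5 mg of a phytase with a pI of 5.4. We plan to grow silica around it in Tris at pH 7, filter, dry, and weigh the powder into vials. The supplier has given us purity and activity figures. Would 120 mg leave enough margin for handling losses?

Settle the buffer before ordering, because an acidic protein in Tris may give you almost no powder to dispense. Basic fusion domains cannot be trusted to fix that, and magnesium can add solid while missing most protein. Use additive-free 50 mM glycine at pH 7.4 instead, watching for pH drift. Near-total capture is possible, though few proteins have been tested. Check it against Tris at 1 mL by assaying the unbound protein, then measure recovery through filtration and release. Order 100 mg divided by that recovered fraction, plus your margin.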